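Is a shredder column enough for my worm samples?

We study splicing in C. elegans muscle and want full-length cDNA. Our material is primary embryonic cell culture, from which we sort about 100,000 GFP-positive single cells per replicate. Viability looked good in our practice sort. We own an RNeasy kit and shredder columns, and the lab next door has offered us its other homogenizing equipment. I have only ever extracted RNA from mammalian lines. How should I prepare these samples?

Most people would start by lysing the cells in RLT and spinning them through the shredder, and that is the right choice here.

Worm RNA preparations run into trouble when whole animals are warmed in detergent and proteinase K to get through the cuticle. RNA can degrade during that incubation with no drop in yield, which is why intact worms are better bead-milled directly. Your samples are single cultured cells with no cuticle around them. Guanidine reaches them immediately and rapidly inactivates their nucleases, so you have no need to borrow a mill.

Keep the sorted cells cold, pellet them gently and remove the liquid. Promptly add 350 µL of RLT containing 1% beta-mercaptoethanol, vortex, and spin through the shredder for 2 minutes at full speed. Mix the flow-through with an equal volume of 70% ethanol, follow the kit's column procedure with DNase treatment, and elute in a small volume.

As with your mammalian lines, measure yield by fluorometry and integrity on a high-sensitivity capillary assay before making libraries.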